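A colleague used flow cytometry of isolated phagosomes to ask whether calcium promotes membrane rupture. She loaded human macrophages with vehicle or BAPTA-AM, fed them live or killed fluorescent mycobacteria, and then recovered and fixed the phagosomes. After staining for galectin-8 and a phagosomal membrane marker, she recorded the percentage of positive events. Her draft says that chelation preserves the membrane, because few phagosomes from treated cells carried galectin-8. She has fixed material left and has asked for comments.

The draft risks calling broken phagosomes intact. Galectin-8 had to be recruited while the cells were alive and loaded with chelator, and that step can require local Ca²⁺ leakage. Isolating the organelles afterwards preserves the bias, however many events are collected.

She should co-stain the remaining material for galectin-3, which still reaches damaged membranes under chelation. She should gate on bacteria and the membrane marker, then set each galectin threshold independently. Her damage score is the percentage of all phagosomes carrying galectin-3, regardless of galectin-8. For each treatment, she should subtract the killed-bacteria control, after checking that it shows little damage, and compare the differences within each preparation. The share of galectin-3-positive events carrying galectin-8 belongs in a separate plot, and the markers should never be pooled. Repeats should include equimolar EGTA-AM, which buffers more slowly.

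Steady or increased galectin-3 would point to failed galectin-8 recruitment. If both markers decrease, she should confirm protection through release of preloaded dextran in intact cells. That assay also addresses small lesions, which galectin-3 can overlook.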